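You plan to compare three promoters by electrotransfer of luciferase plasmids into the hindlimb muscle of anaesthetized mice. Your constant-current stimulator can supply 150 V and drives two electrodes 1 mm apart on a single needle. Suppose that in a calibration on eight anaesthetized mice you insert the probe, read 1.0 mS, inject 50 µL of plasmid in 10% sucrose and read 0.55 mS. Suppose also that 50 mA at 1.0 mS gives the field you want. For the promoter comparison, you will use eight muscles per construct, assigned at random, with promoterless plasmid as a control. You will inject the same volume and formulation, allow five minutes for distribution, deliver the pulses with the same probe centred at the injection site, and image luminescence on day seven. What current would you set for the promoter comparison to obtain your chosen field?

The muscle responds to the electric field, which for a fixed pair of electrodes scales with the voltage between them. At 1.0 mS, a current of 50 mA requires 50 V, so my target is a nominal 500 V/cm across the 1 mm gap. My stimulator fixes the current, however, and lets the voltage go wherever the tissue's conductance sends it.

That 50 mA figure belongs to uninjected muscle, and I will be pulsing injected muscle. Ten percent sucrose is roughly isotonic but carries almost no ions, and 50 µL is a large volume beside a 1 mm gap. The fall to 0.55 mS is therefore what I would expect from diluting the salts around the probe. Electrodes fixed on one needle cannot have moved apart, and with eight mice I am not worried about one odd placement.

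Driving 50 mA through 0.55 mS would take about 91 V. The 150 V supply would deliver that without complaint, giving about 910 V/cm, or 1.8 times my chosen field. I would risk killing fibres just where the plasmid is most concentrated. Would the experiment warn me? The promoterless muscles would be nearly dark whether injured or healthy, and randomization would simply spread the overdose across all constructs. I might still get a tidy ranking on day seven, but it could describe promoter activity in inflamed, regenerating muscle.

Holding 50 V at 0.55 mS takes 27.5 mA. My remaining doubt is the five-minute wait, during which ions will diffuse back and some fluid will disperse. If the calibration reading was taken straight after injection, conductance may have partly recovered by the time I pulse, leaving the field too low. I cannot calculate that recovery, but the probe can measure it.

I would set 27.5 mA, read the conductance just before pulsing, and, if it has moved from 0.55 mS, reset the current to 50 mA per millisiemens. I am confident of that scaling, though less sure that 0.55 mS will last five minutes.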